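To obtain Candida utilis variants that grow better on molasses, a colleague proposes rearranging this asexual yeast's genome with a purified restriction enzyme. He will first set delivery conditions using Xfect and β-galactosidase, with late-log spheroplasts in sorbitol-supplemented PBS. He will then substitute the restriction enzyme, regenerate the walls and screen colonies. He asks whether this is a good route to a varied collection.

Intact C. utilis and its spheroplasts acquire comparable β-galactosidase activity with Xfect, counting both internal and surface enzyme. The tetramer does get through the wall, so his pilot needs no digestion. Meanwhile, the plan misses a real gain: early-log cells in salt-free MES acquire around two and a half times the total obtained by the standard PBS method. The restriction enzyme may benefit as well.

He should harvest from YPD before the OD600 reaches 1 and resuspend at 4 × 10⁷ cells per mL in salt-free 10 mM MES, pH 6.0. After premixing 4 µg of reporter with Xfect for 30 minutes at room temperature, he can expose the cells for an hour at 30°C and wash with PBS. Five minutes in 1% trypsin in PBS at 37°C, followed by washing and lysis, isolates the internal signal for comparison with a no-Xfect control.

Rearrangement requires cutting in the nucleus, which reporter activity does not establish. He should switch to intact early-log cells in MES and confirm genomic cutting before screening colonies.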